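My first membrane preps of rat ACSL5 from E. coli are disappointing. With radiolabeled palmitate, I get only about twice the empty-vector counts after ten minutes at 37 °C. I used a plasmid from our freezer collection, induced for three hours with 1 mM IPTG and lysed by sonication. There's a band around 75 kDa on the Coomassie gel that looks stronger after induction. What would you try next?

I'd induce more gently, since my best bet is that most of your enzyme is in inclusion bodies. Try 0.1 mM IPTG overnight at 18 °C, and sonicate in short bursts on ice with 10% glycerol, 1 mM DTT and protease inhibitors. Meanwhile, work through these checks.

1. Blot equivalent amounts of lysate, low-speed pellet and membranes beside the empty vector, using a tag or ACSL5 antibody. Signal mainly in the low-speed pellet points to aggregation. No specific signal suggests your band is a host protein, such as the stress-induced chaperone DnaK.
2. Run no-CoA and boiled blanks on your existing preps. High counts mean palmitate carryover, so add heptane washes. If only the active vector membranes count high, the background is probably E. coli FadD, which a fadD knockout removes.
3. Assay 1 to 10 µg protein for 2, 5 and 10 minutes, keeping conversion below 10%, because substrate depletion compresses the difference. Use fresh ATP and CoA, around 5 mM and 0.25 mM, with 8 mM MgCl2 and 50 µM palmitate. Rat liver microsomes make a good positive control.
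4. Sequence the whole plasmid, since freezer stocks can carry mutations or unexpected tags, and retransform it. A C-terminal tag can slow some ACSLs, probably by hindering closure of the active site. ACSL5 may tolerate one, so if yours has it, compare activity with an untagged version, matching amounts on an anti-ACSL5 blot.

If the construct is right but activity stays low, try C41(DE3) or Rosetta for a T7 vector, then transfected HEK293 cells.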